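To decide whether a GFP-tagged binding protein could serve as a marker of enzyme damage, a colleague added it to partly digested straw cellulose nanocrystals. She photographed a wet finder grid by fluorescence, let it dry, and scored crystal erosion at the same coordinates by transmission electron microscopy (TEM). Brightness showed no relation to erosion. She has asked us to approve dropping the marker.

These data cannot justify dropping it. Drying can relocate and aggregate crystals, so her brightness and erosion scores may describe different objects, erasing any real relationship.

She should repeat with 0.001 mg/mL crystals in 1% gelatin, which preserves their spacing and fluorescence without masking them in TEM. The mixture needs 15 minutes at 45 °C, then cooling. She should blot a 5 µL drop after 2 minutes, image fluorescence at once, and run TEM dry and unwashed. Because this is unproven for digested crystals, she should confirm matching neighborhoods and discernible erosion before deciding.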